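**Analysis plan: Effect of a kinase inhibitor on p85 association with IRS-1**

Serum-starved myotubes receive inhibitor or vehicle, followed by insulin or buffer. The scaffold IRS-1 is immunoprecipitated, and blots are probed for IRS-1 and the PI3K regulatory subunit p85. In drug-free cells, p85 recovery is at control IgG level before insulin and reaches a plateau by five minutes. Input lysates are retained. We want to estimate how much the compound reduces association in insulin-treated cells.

**Rationale.** An inhibitor can leave more complex than vehicle when the stimulus normally separates the partners and the inhibitor stops that separation. This requires a resting complex that stimulation removes. Here, recovery starts at background and rises with insulin. We will therefore use the conventional comparison of stimulated samples and interpret a decrease as reduced recruitment.

1. We will harvest at five minutes in at least three independent experiments. Each will include all four conditions, processed with identical buffers containing phosphatase inhibitors and run on one gel.
2. We will quantify bands within the linear detection range and subtract the matching IgG background. Failed precipitations and saturated images will be identified before treatment labels are revealed.
3. We will calculate R as p85 signal divided by precipitated IRS-1 signal. Insulin plus vehicle will serve as the reference, because dividing by a resting value near zero would magnify noise.
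4. For each experiment, percent inhibition will be 100 × [1 − R(insulin plus inhibitor)/R(insulin plus vehicle)]. Unstimulated samples will be displayed to show whether the compound alone lifts binding above background.
5. We will compare the stimulated ratios using a two-sided paired analysis, with the independent experiment as the unit. We will report individual values, mean inhibition and a 95% confidence interval. Repeated blots of one lysate will be averaged first.
6. We will check viability and total IRS-1 and p85, since cell damage or protein loss could also lower recovery. Insulin receptor phosphorylation will indicate whether the compound acts upstream, and Akt phosphorylation will provide a functional readout.

**Interpretation.** A reproducibly lower ratio with unchanged inputs will be reported as inhibition of insulin-induced p85 recruitment. It will not establish direct action at the binding interface. Attribution to the intended kinase will require confirmation with a structurally unrelated inhibitor.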